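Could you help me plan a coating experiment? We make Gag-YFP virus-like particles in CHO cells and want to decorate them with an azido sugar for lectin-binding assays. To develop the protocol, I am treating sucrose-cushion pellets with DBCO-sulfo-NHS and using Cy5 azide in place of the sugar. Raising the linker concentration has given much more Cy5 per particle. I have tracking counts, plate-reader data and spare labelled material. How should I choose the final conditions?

Choose them by how much dye reaches the Gag-positive particles. Your pellet will also contain extracellular vesicles (EVs), and sharing a parent cell does not make them react like virus-like particles (VLPs). With HEK293 material, EVs can hold nearly all the dye while some 95% of VLPs look unlabelled, even after the bulk signal has been improved severalfold. I cannot say whether CHO material behaves that way, so begin by trying to explain your signal with EVs alone.

1. Count the same sample in YFP and scatter modes, and calculate the vesicle share as f = 1 − VLPs/total.
2. Subtract a no-DBCO control from your Cy5 reading and convert it to mean dyes per particle, M. If the VLPs had none, each EV would carry M/f.
3. Prepare EVs from mock-transfected CHO cells and label them identically, at the EV concentration present in your mixture. Call their dyes per particle E. This is your key control, so grow and harvest it on the same schedule. An untransfected flask left to reach plateau could give a misleading value.
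4. Calculate dyes per VLP as (M − fE)/(1 − f), carrying the replicate errors through. If E is about M/f, nothing measurable remains for the VLPs, assuming the mock vesicles represent yours.
5. Image your spare material and tally YFP-only, Cy5-only and double-positive spots. Peaks over about 200 nm apart count as different particles. Divide double positives by all YFP-positive spots. Compare Cy5 intensities as well, since a confocal may miss tens of dyes on a particle.
6. See whether the Cy5-only share of spots is close to f. That would suggest nearly all EVs reacted, although you cannot see the unlabelled ones.

If both approaches point to vesicles, consider using EVs to present your sugar. If the assay requires VLPs, test another attachment route, such as a genetically displayed coupling tag.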